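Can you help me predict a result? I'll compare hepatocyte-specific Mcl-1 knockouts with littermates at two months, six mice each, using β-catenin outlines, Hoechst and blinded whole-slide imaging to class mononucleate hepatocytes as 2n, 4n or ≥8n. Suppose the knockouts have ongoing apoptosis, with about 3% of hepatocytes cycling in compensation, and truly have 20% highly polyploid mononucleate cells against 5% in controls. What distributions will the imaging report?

The imaging should report close to the true values: roughly 20% of mononucleate hepatocytes at ≥8n in the knockouts and 5% in controls. The remaining 80% and 95% will fall in the 2n and 4n classes, with 4n probably the larger, although your figures do not fix that split.

Hoechst measures DNA content, so a 4n cell in G2 will look like a resting 8n cell, and the knockouts have more cycling cells. However, only about 3% are cycling. Even if every one were wrongly promoted to ≥8n, the knockout figure would rise to just 23%, against a real gap of 15 percentage points. In practice, many will be in G1 or early S phase, and diploid cells in G2 only move into the 4n class, so the inflation should be roughly one point or less.

The β-catenin outlines let you separate binucleate cells, and whole-slide imaging gives plenty of cells per animal. With each mouse treated as one replicate, six per group should show the roughly fourfold increase clearly.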